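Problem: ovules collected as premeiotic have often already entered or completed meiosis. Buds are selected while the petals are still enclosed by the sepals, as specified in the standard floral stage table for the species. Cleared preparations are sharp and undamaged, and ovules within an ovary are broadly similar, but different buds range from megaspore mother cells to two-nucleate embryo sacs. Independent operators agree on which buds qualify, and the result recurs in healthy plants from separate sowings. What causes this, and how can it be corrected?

Most likely the staging criterion is too broad. Stage tables group features from different organs as though they changed together, but a slowly changing feature can span several stages of another organ. Petals can remain enclosed throughout meiosis, so operators consistently select buds of different internal ages. Recalibrate for your genotype and conditions:

- Measure 30 to 50 buds, including much smaller ones, recording bud length, pistil length, petal enclosure and inflorescence position.
- Clear and score their ovules, then choose a size window safely below the first appearance of meiosis.
- Check that cutoff with aniline blue for meiotic callose, since an undivided megaspore mother cell may already be in prophase.

An orderly progression with size while the petals stay enclosed confirms the explanation, and a few buds per sowing will then suffice as a check. If size predicts poorly, calibrate against anther squashes from the same buds, remembering that male meiosis often comes first, or clear a few ovules from each ovary to stage the rest.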